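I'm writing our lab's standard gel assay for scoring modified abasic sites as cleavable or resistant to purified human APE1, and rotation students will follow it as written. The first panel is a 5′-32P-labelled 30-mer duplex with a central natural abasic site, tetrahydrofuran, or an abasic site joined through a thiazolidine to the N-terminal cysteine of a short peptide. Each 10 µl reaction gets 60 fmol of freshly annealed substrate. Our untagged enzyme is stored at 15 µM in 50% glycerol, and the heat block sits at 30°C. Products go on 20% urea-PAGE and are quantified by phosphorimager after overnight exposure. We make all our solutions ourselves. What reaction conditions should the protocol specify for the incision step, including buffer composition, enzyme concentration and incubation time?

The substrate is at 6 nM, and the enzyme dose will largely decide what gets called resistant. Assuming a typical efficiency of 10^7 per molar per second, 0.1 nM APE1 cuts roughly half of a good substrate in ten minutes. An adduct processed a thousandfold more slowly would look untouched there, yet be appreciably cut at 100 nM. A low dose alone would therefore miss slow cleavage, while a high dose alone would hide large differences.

That estimate assumes the rate keeps rising with enzyme, which is untested for the adduct. If a step after binding is slow, extra enzyme stops helping once the DNA is occupied, and only time or different reaction conditions can reveal cleavage. Dose alone therefore cannot establish resistance.

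Which conditions would help cannot be calculated and is suggested only by a small amount of experimental data on APE1. At pH 7.5 with 10 mM magnesium, even micromolar enzyme barely cuts a peptide thiazolidine. At pH 6.8 with 0.1 mM magnesium, tens of nanomolar enzyme cuts it over tens of minutes. Running both buffers side by side will show whether this peptide behaves likewise.

The protocol should specify 20 mM HEPES at pH 7.5 with 10 mM MgCl2, and 30 mM HEPES at pH 6.8 with 0.1 mM MgCl2, each containing 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Use 0.1, 20 and 200 nM APE1 at 30°C, sampling at 0, 10, 20, 40 and 60 minutes. Quantify loss of the adduct band against matched enzyme-free lanes, since thiazolidines can revert to cleavable sites. Keep EDTA carryover well below 0.1 mM. Resistant means that both buffers fail at the highest dose and longest time while the ordinary abasic site is cut.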